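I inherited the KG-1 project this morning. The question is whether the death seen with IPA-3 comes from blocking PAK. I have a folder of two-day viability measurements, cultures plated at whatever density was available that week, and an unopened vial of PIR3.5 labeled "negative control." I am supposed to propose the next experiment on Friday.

I should test that vial on KG-1 before treating it as background, since in some lines it kills far more than IPA-3. I'll put both compounds at 5, 10 and 20 μM beside vehicle for two days. If PIR3.5 kills appreciably, I can't subtract it, and IPA-3's mechanism stays open. I'd then depend on an unrelated PAK inhibitor and knockdown. I also need one plating density, because thinner cultures can load more drug per cell. I'll check loading by cytometry on unstained cells after an hour, dividing the mean fluorescence gained (405 nm excitation, 450 nm emission) by diameter cubed.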